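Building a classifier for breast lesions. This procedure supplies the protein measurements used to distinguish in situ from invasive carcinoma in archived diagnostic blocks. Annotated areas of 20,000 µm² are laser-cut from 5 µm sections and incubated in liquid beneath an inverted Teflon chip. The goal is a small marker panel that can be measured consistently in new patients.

Fixed tissue in Teflon-supported hanging droplets generally yields the most proteins without detergent. Adding DDM by habit can therefore remove candidate markers before modelling begins.

1. Confirm this locally, as it has not held everywhere. Search five matched regions with DDM separately from five without, including blanks.
2. Default to **13 µL of detergent-free 25 mM TEAB**, since stronger buffer also tends to reduce coverage.
3. Suspend the droplets over prechilled wells to restrain evaporation. Decrosslink for 40 minutes on an unlidded 90 °C block and cool for five minutes.
4. Supply 2.5 µL of trypsin/Lys-C (10 ng/µL). One hour hanging at 37 °C is sufficient.
5. Quench with 1 µL of 10% formic acid, then desalt by spinning into conditioned C18 tips (one minute, 800 × g).
6. Search without fixed alkylation, because cysteines are untreated.
7. Select markers and train within cross-validation folds split by patient, so that related samples cannot inflate accuracy.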